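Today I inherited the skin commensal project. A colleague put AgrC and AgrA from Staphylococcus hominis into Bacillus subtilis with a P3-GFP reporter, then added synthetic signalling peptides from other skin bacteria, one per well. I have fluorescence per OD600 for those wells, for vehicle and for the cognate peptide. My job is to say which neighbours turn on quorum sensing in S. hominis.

A bright well won't settle that. With other staphylococcal receptors in B. subtilis, some native inhibitors activate when added alone, occasionally giving over half the cognate response. I have no evidence for this receptor, so I must check.

I'll compare cognate with vehicle first, since basal AgrA activity can squeeze the window to about twofold. Then I'll calculate (sample − vehicle)/(cognate − vehicle) and retest every peptide against the cognate one. Any that brightens cells alone but dims them in competition may inhibit natively. I'll report direction and strength only after testing in S. hominis.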